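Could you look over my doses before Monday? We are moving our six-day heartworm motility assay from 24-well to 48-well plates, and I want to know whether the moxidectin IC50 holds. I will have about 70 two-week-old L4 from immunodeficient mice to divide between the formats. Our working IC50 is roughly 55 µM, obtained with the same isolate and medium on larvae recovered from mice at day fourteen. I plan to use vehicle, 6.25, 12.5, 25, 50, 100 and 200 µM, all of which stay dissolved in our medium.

Go ahead with that series. A range needs extending by two to three logs when its reference IC50 comes from cultured larvae, which are stunted and can be much more sensitive than host-reared ones. Your reference already comes from equivalent mouse-reared larvae, so bracketing it is appropriate.

Use five larvae per condition in each format, keeping solvent equal. Fit day-six percentage immotile against nominal concentration C as bottom + (top − bottom) × C/(IC50 + C). Check that both curves cross 50%, and treat either estimate as approximate if its curve lacks an upper plateau.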